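What can the length of a root on day six tell you about day one? Put Arabidopsis seedlings on solid medium containing rapamycin and their roots slow down, but the inhibition can fade within two days, possibly because the drug precipitates. Final length blends slow days with normal ones, and a sensitive plant looks nearly indifferent. Any effect that changes during an experiment can be misrepresented by its final score.

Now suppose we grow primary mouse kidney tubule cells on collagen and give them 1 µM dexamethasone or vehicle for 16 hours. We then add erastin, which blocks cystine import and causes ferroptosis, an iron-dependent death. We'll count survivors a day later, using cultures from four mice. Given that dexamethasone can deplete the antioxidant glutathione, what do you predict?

Notice that a whole day passes unobserved. Living things compensate, so an initial difference has time to shrink or even change sign. Our survivor count corresponds to the final root length, and early excess death to the early growth inhibition. We could wrongly announce that the steroid never sensitises.

The botanist can simply compare plants early. We can't, because our later phase may be a real drug action too. In a human tubular line, dexamethasone increases erastin killing at 16 hours yet reduces it at 24. Apparently its receptor induces ferritin, which stores iron away and eventually outweighs the shortage of glutathione.

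For mouse cells that's only a suspicion, so predict no single winner. Sample from the onset of death until controls are largely dead, and ask at each time which group has more survivors. Claim reversal only with opposite effects and a treatment-by-time interaction. And whenever you measure glutathione, measure ferritin heavy chain and labile iron beside it.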